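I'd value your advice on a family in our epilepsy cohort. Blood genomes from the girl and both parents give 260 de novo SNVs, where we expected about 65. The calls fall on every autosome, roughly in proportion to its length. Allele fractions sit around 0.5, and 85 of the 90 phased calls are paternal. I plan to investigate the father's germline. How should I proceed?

The usual reading is paternal hypermutation, and its weakness is that a deletion in a father's blood can disguise inherited variants as new, with the same phasing and allele fractions. That puts the excess in one region, however. Yours covers every autosome in proportion to length, so the usual reading stands.

Your paternal share of 94% is well above the normal 77% or so. Go ahead and examine the mutational signatures, ask whether he had chemotherapy before conception, and search his genome for biallelic defects in DNA repair genes.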